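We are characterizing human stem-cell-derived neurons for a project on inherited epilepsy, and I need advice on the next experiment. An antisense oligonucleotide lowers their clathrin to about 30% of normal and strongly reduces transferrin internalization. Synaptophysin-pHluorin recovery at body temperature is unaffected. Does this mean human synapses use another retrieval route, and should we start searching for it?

Hold off on that search. In mouse neurons, a quarter of normal clathrin sustains nearly normal retrieval despite badly impaired transferrin uptake, but an eighth does not, even at body temperature. Your cells may simply have enough left, whatever the transferrin control shows.

Vary dose and duration until 10% or less remains. Measure background-subtracted clathrin staining relative to control-treated cells, and chart internalization and recovery rate separately against it. Unchanged recovery demonstrates tolerance only down to your lowest level. Reports are inconsistent and human thresholds may differ, so check them with this series.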